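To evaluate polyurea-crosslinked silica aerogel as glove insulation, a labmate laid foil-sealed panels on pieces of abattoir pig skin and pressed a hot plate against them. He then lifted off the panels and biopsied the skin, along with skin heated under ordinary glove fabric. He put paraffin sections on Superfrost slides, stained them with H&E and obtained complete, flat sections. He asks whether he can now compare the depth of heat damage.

Mounting on Superfrost is normal practice, though it falls short when this aerogel is embedded in the specimen, because the material readily washes off early in staining. Egg albumin-coated glass is the remedy in that case. Here the sealed panels only rested on the skin and were removed before biopsy, so the sections contain tissue alone and his preparation is sound. He should code the existing slides, measure damage depth perpendicular to the surface using consistent criteria, and compare the two groups.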